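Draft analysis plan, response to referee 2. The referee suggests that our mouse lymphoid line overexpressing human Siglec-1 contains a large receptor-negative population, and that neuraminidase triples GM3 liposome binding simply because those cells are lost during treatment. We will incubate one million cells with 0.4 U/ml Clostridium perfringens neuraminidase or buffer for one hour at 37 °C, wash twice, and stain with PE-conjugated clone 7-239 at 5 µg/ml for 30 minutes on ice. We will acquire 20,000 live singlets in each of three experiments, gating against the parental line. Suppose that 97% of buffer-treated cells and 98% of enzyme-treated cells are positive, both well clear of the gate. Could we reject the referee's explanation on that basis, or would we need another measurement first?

The referee's mechanism has a numerical requirement that I can test. If losing nonbinding cells triples average binding, the receptor-positive cells can make up at most a third of the population without the enzyme. With 97% positive after buffer treatment, removing every negative cell would raise binding by only about 3%.

Could my stain be making a negative majority look positive? Too much antibody would lift negative cells through nonspecific or Fc receptor binding, but the parental line should share that background, and both samples sit well clear of the gate it sets. Too little antibody would miss dim cells, which would undercount positives and favor the referee. At 5 µg/ml with clear separation, neither is hiding a large negative population. Nor does it matter whether desialylation improves access to the epitope, because the decisive number comes from cells that never saw the enzyme.

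I also wonder about gating on live cells when the objection concerns cell loss. The enzyme could kill many cells without that showing in these percentages, but it can't enrich positives threefold from 97%. If the hour at 37 °C or the washes removed negatives, they would be gone from the buffer control too, and so couldn't explain a difference between enzyme and buffer. Absolute recovery counts therefore wouldn't change my conclusion. With 20,000 cells in each of three experiments, sampling error is nowhere near the gap between 33% and 97%.

This result wouldn't establish how neuraminidase increases binding, but I don't need that to answer the claim about receptor-negative cells. I would reject the referee's explanation with high confidence and without another measurement, stating that a change from 97% to 98% positive predicts about a 1% increase in binding and cannot account for a tripling.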